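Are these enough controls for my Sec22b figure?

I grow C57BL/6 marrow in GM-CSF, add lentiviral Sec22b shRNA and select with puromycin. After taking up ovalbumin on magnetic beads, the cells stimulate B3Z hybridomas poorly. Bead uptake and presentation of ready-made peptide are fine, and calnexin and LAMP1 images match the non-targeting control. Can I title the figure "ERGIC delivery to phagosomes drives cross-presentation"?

You could pass all those controls with hardly any storage endosomes left. This compartment, identified by IRAP (insulin-regulated aminopeptidase) and syntaxin 6, can collapse under Sec22b shRNA. IRAP deficiency is enough to hurry phagosomes toward degradation and reduce cross-presentation, and whole-cell LAMP1 cannot tell you how quickly phagosomes mature.

Label Sec22b alongside IRAP and syntaxin 6, keeping LAMP1 as your reference. Record at least ten confocal planes without saturation, using one set of settings throughout. Outline individual cells and graph each marker's mean intensity against Sec22b. Averaging the culture would let poorly silenced cells mask the effect.

Should both markers fade in the Sec22b-low cells, pulse with beads for 20 minutes, chase for zero or 40 minutes, and measure LAMP1, Rab7 and ovalbumin on isolated phagosomes. Check calnexin on those phagosomes too, since that addresses delivery itself. Normal levels of both markers would make this alternative unlikely.

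The depletion has only been described with one hairpin, without rescue, and its functional role is unproven. Add an shRNA-resistant Sec22b control before choosing your title.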